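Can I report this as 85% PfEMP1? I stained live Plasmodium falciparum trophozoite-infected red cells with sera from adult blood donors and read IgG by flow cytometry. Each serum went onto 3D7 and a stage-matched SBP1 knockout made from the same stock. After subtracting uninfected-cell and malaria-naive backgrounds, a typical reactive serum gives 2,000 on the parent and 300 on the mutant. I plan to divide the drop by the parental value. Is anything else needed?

Binding to a comparison line represents other antigens only to the extent that the line lacks surface PfEMP1. That becomes a problem with var promoter knock-downs, which appear to keep enough PfEMP1 to account for about half of their remaining signal. Those cells need mild trypsin, around 10 µg/mL, before they make a good baseline.

Your mutant, however, is a matched SBP1 knockout. It lacks a protein needed to deliver PfEMP1 to the red cell surface, so it already provides the baseline that digestion is meant to approximate. You have no reason to add an enzyme step.

Go ahead with your calculation for each reactive serum. For your example, the PfEMP1 fraction is (2,000 − 300)/2,000, or 85%, and the other-antigen fraction is 300/2,000, or 15%.

When you write it up, mention that losing SBP1 might also affect other surface proteins, which would make 85% somewhat high. Describe the remaining 15% as pooled other targets, since this comparison cannot identify them.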